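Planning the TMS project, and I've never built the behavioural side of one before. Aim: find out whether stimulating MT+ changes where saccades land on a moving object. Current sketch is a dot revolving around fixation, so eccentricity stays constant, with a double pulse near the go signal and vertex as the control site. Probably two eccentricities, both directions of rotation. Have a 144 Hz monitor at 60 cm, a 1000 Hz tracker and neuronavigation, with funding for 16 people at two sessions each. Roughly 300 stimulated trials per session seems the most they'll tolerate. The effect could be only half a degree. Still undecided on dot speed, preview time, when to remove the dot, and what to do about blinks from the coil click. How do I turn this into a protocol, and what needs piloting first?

Pilot the task without TMS first, because landing scatter determines whether half a degree is detectable.

1. Start at 8° eccentricity and 15°/s (0.3 rev/s). Stay below roughly 20°/s, since saccades increasingly land inside the orbit and scatter more as speed rises. That limit is approximate, so pilot 10, 15 and 25°/s against stationary dots, keeping short saccades and aiming for amplitudes of at least 85% of the radius. Keep both directions but drop the second eccentricity to concentrate your trials.
2. Preview for 500 to 800 ms, then extinguish fixation as the go signal. Remove the dot at saccade onset to prevent visual correction.
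3. Localise MT+ by fMRI or moving phosphenes. Try pulses 40 ms apart, starting at go, around 60% output, subject to comfort and safety screening.
4. Run 150 trials per site in each session, in counterbalanced blocks, with unstimulated trials interspersed. Sample both hemifields, expecting a mainly contralateral effect that twitching would not readily explain.
5. Preregister error along the path, signed by motion direction, as the outcome, and analyse amplitude separately. Check latency too, since a 33 ms delay moves the dot 0.5°.

With 1.5° scatter and 150 trials per site and hemifield, each person's site difference has a standard error near 0.17°. Sixteen people give about 80% power if those differences have a standard deviation below 0.65°.

Next, pilot blinks in three or four people, using earplugs, masking noise and habituation pulses. If more than about 15% of trials are lost, lower the intensity or stimulate earlier. Verify pulse timing against a photodiode, and check that coil pressure doesn't shift the head.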